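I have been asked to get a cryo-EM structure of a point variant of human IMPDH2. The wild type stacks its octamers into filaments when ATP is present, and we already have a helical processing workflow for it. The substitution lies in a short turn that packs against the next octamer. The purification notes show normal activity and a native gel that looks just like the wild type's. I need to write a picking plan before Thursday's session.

That turn matters more to me than either assay. Free octamers can catalyze, and gel bands cannot tell me whether long filaments will exist in ice. If the contact is weakened, tracing could miss nearly all the protein, so I will plan for single octamers first.

Before Thursday I will check the contact in the filament model and melt both proteins side by side. ΔTm is the variant's Tm minus the wild type's. A clear drop would add to my concern, although a destabilized domain could also cause it.

I will blob-pick at octamer dimensions, use a box 1.5–2 times the longest axis, add a larger pick for pairs, and impose no helical symmetry. Tracing gets added only if micrographs or reference-free classes show filaments. I also need wild type frozen at the same concentration in the same buffer, with each nucleotide condition checked for solubility and screened separately.

The evidence for this precaution is preliminary and comes from another enzyme. Some interface variants still polymerize, so the grids will decide.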